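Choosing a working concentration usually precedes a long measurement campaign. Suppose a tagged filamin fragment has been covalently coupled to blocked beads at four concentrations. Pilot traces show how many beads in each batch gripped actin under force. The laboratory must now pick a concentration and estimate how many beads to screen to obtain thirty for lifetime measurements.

Both decisions require counting only beads that grip repeatedly. Despite blocking and covalent chemistry, some may grip just once, probably losing adsorbed protein to the pull. Including them promises usable beads that will never appear.

Recompute f as beads with at least two loaded events over all tested, discarding lifetimes from lone events. Because the artifact's prevalence is uncertain, verify that ligand-free beads, treated identically with the entire fusion, almost never qualify. Choose the concentration giving f near 0.1, and budget at least 30/f beads, plus extra for multistep exclusions.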